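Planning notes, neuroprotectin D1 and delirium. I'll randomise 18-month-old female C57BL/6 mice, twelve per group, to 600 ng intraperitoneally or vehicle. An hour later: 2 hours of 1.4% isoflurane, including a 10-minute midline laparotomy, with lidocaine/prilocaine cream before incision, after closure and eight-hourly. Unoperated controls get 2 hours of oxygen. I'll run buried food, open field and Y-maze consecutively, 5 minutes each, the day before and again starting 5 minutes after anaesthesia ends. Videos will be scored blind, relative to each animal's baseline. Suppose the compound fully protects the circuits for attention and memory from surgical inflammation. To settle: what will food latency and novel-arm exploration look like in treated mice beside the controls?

Let's put the clock on the board. Our three tests run from roughly 5 to 20 minutes after two hours of isoflurane, in old mice, while the controls have only breathed oxygen. Mice can right themselves within minutes, but coordination, arousal and interest in food recover more slowly. Isoflurane also promotes heat loss, which prolongs recovery unless we keep them warm. Just a minute or two of inactivity would consume much of a five-minute test, and we should expect at least that early on.

Next comes the wound. The cream numbs skin but does little for deeper abdominal pain, so digging and walking will still hurt. Its residue may also invite grooming, and absorbed local anaesthetic could add lethargy, though both are probably minor beside the isoflurane and incision.

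Protecting circuits from inflammation doesn't clear anaesthetic or close a wound. Nor does baseline correction help, since neither was present yesterday.

So even with perfect protection, we expect treated mice to have much longer food latencies than controls, many reaching the 300-second limit, and to make fewer novel-arm visits, probably spending less time there. They will look much like operated vehicle mice, and too few entries may make percentage preference uninterpretable. That would not show drug failure. We should move testing to around 6, 9 and 24 hours, add an isoflurane-plus-cream group without surgery, and check distance travelled, total arm entries and visible-food latency before reading any deficit as cognitive.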